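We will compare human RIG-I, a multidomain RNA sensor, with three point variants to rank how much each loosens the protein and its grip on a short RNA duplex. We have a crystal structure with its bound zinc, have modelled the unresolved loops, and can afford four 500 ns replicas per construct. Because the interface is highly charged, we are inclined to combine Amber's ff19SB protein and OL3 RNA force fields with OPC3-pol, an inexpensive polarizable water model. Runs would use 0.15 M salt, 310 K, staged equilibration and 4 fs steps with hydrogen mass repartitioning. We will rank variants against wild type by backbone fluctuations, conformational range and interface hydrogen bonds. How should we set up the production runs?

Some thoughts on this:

Your readouts all measure looseness, so what matters most is whether anything besides a mutation could loosen the complex. The 4 fs step is unlikely to. Repartitioning slows the fastest hydrogen motions, and equilibrium distributions do not depend on mass, so fluctuation amplitudes should be preserved. Sampling is a limit, since two microseconds per construct will not exhaust RIG-I's domain motions, but four independent replicas let you see whether differences exceed the scatter. The modelled loops will move a lot, though they are common to all constructs and need not enter your score.

The water model is more troubling. A charged interface makes polarization attractive, but ff19SB and OL3 have fixed charges, so only the solvent would respond to the local field. Water beside a phosphate or lysine could strengthen its dipole and bind more tightly, while the competing lysine-phosphate contact would gain nothing equivalent. That could tilt the balance towards hydrated, separated groups. Moreover, ff19SB is sensitive to its water partner, and its recommended one is OPC, which is a different model from OPC3-pol.

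A small bias per contact, summed over the RNA interface and the contacts between flexibly linked domains, could open even the wild type. You would then see larger fluctuations, a wider conformational range and fewer hydrogen bonds, exactly the signature you want to attribute to the variants. Subtracting wild type would not rescue this, because a mutation cannot break a contact the solvent has already broken, and every replica would share the bias.

I would run production with ff19SB, OL3 and ordinary OPC water with matching ion parameters, keeping your salt, temperature, equilibration, time step and replicas. I cannot be sure OPC3-pol would destabilize this complex, but I am fairly confident the risk outweighs its benefit. Hold the zinc site with a bonded model, and confirm that wild type retains its crystallographic domain and RNA contacts across replicas before spending your allocation on the variants.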